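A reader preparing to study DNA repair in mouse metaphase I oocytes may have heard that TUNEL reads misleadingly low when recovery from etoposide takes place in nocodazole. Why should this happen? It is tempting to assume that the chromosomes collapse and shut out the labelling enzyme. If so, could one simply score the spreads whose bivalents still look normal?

The effect is established, but its cause is not. After two hours of recovery, TUNEL is lower with nocodazole than without it, while alkaline comets reveal substantial damage. Drug-only and immediate post-damage samples show nothing amiss.

Damage together with microtubule loss does disorganise bivalents, which lose their cross shape and their normal cohesin and condensin patterns. This might block the enzyme. Alternatively, the ends might be chemically changed or wrongly joined, leaving fewer to label. Selecting normal-looking spreads therefore does not guarantee a valid reading. Faster repair is an unlikely explanation, as nocodazole also impairs recruitment of the repair factor phosphorylated MDC1 to chromosomes.

The choice of assay need not wait for the mechanism. Expect the drop, and take oocytes for comet analysis from undamaged, freshly damaged and recovered groups, both with and without the drug. In every replicate, find the proportion of damage left as (recovered − undamaged)/(freshly damaged − undamaged). Keep TUNEL for showing that etoposide caused damage, and judge recovery from the comet values, however normal the chromosomes appear.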